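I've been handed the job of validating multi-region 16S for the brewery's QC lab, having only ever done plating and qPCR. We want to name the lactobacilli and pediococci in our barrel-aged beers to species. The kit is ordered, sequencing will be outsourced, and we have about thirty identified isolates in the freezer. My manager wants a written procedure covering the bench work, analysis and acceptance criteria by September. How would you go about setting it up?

I'd draft the procedure from the kit protocol, pilot it, then fix the settings and validate blind.

Confirm your isolates by full-length 16S, then run each through the kit to establish which species it separates. Report inseparable relatives, such as Lactiplantibacillus plantarum and pentosus, as groups, resolving them by pheS sequencing when necessary.

Pellet 50 mL of beer, bead-beat and remove inhibitors. Test mixtures spiked into yeast-containing beer at 10 to 100,000 cells/mL, in triplicate on three days, with blanks and a mock. Request about 50,000 reads each and use the kit's software, locking the database version.

Set acceptance beforehand: at least 95% correct identifications, no wrong species, and a detection limit confirmed in 19 of 20 replicates. Book two sequencing rounds now, and keep plating, since dead cells also amplify.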